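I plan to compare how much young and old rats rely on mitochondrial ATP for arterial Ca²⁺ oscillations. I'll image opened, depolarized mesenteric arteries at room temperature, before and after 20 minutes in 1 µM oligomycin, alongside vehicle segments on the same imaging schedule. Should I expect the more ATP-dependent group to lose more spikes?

Bleaching and rundown would be most people's concern, but your vehicle segments cover those. I'm less comfortable with treating sensitivity to a drug as dependence on its target. Stopping one process disturbs those coupled to it, and the readout adds up all the consequences. People who study autophagy, the cell's recycling system, count fluorescent spots that accumulate when a drug blocks breakdown. Long exposures can shift the count even in cells incapable of autophagy, possibly through other actions of the drug.

In your arteries, the coupled process is respiration. Oligomycin leaves the respiratory chain reduced and can raise reactive oxygen species (ROS), which suppress oscillations themselves. The group that loses more spikes could simply have weaker antioxidant defences.

Not every lab finds this, so test it at both ages. Run vehicle and oligomycin with and without the mitochondrial antioxidant MitoTEMPO at 10 µM. If you add CCCP as confirmation, test it likewise, since it can inhibit by another route. Measure total ROS as well as superoxide. Rescue would indicate an oxidative contribution. Before calling any remainder ATP dependence, verify that ROS stayed down and measure ATP.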